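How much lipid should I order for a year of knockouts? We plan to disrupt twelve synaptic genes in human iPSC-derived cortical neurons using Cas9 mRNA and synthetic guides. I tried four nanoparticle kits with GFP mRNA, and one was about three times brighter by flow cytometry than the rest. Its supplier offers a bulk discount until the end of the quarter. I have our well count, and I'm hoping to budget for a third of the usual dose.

**Best answer:** Hold the order, because you don't yet know which kit edits best. GFP measures delivery of one short transcript. A knockout needs a long Cas9 transcript and a small guide working in the same cell, and a kit that is several times brighter can edit considerably worse. Evidence on how often this happens is thin, and there is no factor for converting brightness into dose.

Buy small amounts of all four kits, including the dim ones. Load each with Cas9 mRNA and the same chemically modified guide, 1:1 by mass. Try 125 ng total RNA per 20,000 cells in 100 µL, plus a lower dose, with at least three wells per condition. Sequence at about two weeks, since neuronal indels accumulate slowly.

Compare ratios of mean indel fractions at matched dose, along with viability. Confirm the leader with fresh particles and a new differentiation. If its advantage is within batch variation, let toxicity and price decide.

Then multiply your well count by the dose that actually edited well and by that kit's lipid-to-RNA mass ratio, allowing extra for preparation losses.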